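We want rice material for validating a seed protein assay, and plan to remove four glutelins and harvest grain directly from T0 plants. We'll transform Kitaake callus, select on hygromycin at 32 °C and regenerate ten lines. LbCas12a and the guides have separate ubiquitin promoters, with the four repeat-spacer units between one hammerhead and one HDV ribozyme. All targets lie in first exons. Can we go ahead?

I'd revise the vector first. It economises on parts because another component can, in principle, cover their work. Such savings sometimes cost performance, since knowing that a step can happen says little about how often the whole process reaches completion.

You have no ribozymes between the guides because Cas12a can cut there itself. Yet in regenerated rice, that arrangement can leave most lines short of biallelic editing at one target or more, strong promoter notwithstanding. Your ten lines might yield few true blanks or none, and leftover glutelin could be mistaken for cross-reaction in the assay.

Self-processing doesn't make individual ribozymes redundant here. Give each crRNA its own hammerhead in front and HDV behind, and assemble the four units in tandem by Golden Gate. Keep the separate ubiquitin promoter too. Together, these features can make nearly every line biallelic throughout, whereas the same units placed on the nuclease's transcript fall well short.

There is no established explanation, and not every lab sees this difference, so test it with your spacers by taking both vectors to at least 30 independent lines each. Call every site wild type, monoallelic, biallelic or chimeric from amplicon sequences, and harvest assay material only from plants with both alleles disrupted in all four genes.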